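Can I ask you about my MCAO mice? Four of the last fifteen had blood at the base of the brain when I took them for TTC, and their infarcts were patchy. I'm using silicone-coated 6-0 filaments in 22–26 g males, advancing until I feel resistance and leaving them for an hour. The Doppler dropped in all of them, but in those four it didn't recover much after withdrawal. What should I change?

You are most likely perforating the artery and causing subarachnoid hemorrhage in those four. Basal blood with poor reflow is typical, and a bleed also drops the Doppler signal, so the initial fall doesn't prove a clean occlusion. The main change is to stop advancing until you feel resistance.

1. Let the Doppler set the depth. Mark the filament at 9 and 10 mm, advance slowly and stop as soon as flow falls to about 20% of baseline or less, usually 9 to 10 mm from the carotid bifurcation. If it hasn't fallen by then, pull back and check that you haven't entered the pterygopalatine artery.
2. Check the tips. For 22 to 26 g mice, a coated diameter of about 0.21 to 0.23 mm usually works. An undersized tip travels too far before occluding, and exposed nylon punctures easily, so inspect each one and discard any that are bent or peeling. If your 6-0 feels stiff, try a 7-0 core with the same coated diameter.
3. Prevent movement during the hour. Tie the filament securely, since it can creep forward during closure or while the mouse is awake, and withdraw it slowly under adequate anesthesia.

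Your existing traces may tell you when it happened. A second fall or irregular breathing at insertion suggests overadvancement, while a further fall at withdrawal suggests that the filament was plugging a hole or tore the vessel coming out. Check whether the four shared a filament batch or were your smallest mice, too.

Exclude those four from the infarct analysis and report them by group. For future animals, prespecify exclusion for subarachnoid blood or failure to recover to about 70% of baseline within ten minutes, and photograph the base of every brain before slicing. If bleeds continue, advance a filament in a few cadavers and expose the circle of Willis to see where the tip sits at your marks.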